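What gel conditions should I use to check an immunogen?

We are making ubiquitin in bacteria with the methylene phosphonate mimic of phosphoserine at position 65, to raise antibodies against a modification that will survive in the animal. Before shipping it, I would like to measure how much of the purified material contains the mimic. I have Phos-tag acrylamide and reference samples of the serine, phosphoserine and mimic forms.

Most people would run until serine and phosphoserine separate, then look between them, reasoning from pKa. However, the mimic can run well above both, and that much electrophoresis can smear it out.

Stop as soon as your mimic reference forms a tight, distinct band, even though the other two still coincide. Examine the whole resolving gel, and report the matching high band's intensity divided by the high and low bands combined. The pattern is not proven for every protein or gel, so let your references set the timing for ubiquitin.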